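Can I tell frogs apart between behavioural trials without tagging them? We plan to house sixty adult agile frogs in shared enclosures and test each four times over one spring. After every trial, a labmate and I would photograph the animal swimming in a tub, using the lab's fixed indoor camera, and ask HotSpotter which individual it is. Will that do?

Keep the tub, but hold the frog. Swimming animals change posture, and the correct identity misses first place about one time in five. Have your labmate briefly submerge each frog by the ankles, back up, in shallow, clean water over a plain bottom, gently extending the hind legs identically for every picture. The correct identity then nearly always comes first. Holding keeps the leg markings comparable, while water likely helps by suppressing misleading skin shadows. Holding frogs dry is less reliable, so take every picture with the animal both held and submerged.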